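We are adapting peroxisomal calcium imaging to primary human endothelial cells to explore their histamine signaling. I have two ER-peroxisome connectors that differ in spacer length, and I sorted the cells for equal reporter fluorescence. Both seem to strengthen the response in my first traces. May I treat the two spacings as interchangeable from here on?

Not yet. Connectors that both help in normal cells may differ once natural contacts are lost. Run each, plus a non-bridging control, with and without confirmed ACBD5 knockdown. Across independent transfections, test whether knockdown changes the difference between them.

Sorting only equalized expression. Spacers can also alter delivery to peroxisomes and where those organelles settle, so compare cells with similar connector signal on peroxisomes and similar peroxisome-to-nucleus distances. Pilot this first, because the supporting evidence is sparse and comes from HeLa cells. Without measured gaps, draw conclusions about the connectors alone.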